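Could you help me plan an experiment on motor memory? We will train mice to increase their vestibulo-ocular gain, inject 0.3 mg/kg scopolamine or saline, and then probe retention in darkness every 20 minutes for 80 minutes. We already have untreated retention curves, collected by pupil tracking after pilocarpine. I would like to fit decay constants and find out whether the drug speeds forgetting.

Your decay constants depend on a trackable pupil at every probe, and scopolamine blocks the receptors through which pilocarpine provides one.

1. Combine pilocarpine with brimonidine 0.2%/timolol 0.5% eye drops. Brimonidine lowers noradrenergic drive to the dilator, bypassing the blockade.
2. Use both in each arm, from baseline onward. Collect fresh controls, because your existing curves involved different drops.
3. Before training anyone, verify that scopolamine-treated mice stay alert and trackable through the last probe, since evidence for the combination is informal.
4. Then fit the curves, using calibration corrected for pupil diameter.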